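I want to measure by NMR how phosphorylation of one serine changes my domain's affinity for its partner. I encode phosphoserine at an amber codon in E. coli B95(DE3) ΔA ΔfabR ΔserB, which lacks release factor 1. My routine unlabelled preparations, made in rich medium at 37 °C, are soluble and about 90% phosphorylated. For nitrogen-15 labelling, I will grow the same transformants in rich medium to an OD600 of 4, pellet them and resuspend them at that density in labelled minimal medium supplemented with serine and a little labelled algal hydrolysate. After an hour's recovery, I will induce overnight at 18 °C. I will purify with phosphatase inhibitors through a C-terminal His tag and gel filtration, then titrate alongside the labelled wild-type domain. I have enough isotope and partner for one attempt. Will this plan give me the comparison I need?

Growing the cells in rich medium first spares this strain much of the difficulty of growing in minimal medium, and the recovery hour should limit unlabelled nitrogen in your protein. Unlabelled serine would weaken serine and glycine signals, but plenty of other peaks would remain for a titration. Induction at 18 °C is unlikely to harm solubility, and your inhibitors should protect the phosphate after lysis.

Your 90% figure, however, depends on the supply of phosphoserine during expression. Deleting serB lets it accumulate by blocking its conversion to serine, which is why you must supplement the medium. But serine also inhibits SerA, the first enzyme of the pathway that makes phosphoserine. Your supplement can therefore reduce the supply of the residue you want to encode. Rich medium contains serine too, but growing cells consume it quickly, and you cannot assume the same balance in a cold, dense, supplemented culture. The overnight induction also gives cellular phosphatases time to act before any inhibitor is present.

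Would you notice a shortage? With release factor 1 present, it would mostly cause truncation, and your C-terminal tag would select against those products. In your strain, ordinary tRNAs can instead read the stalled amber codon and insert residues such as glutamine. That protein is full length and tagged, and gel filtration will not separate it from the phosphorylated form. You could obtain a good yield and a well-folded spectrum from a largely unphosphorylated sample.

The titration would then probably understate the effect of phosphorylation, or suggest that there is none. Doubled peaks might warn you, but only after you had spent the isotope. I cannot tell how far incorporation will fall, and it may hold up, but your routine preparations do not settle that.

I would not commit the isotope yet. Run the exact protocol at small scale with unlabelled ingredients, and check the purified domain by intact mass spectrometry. Be prepared for a poor result, and run an alternative beside it. Experimental evidence with this strain, though limited, indicates that dense, cool expression in minimal medium can leave most of the protein without phosphate despite a good yield. The contributions of density and medium are uncertain, and sites may differ, so I cannot pin the loss on serine. What tends to restore incorporation is low-density growth in complete medium with warm expression, which suits your domain because it is soluble at 37 °C.

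Dilute a fresh, non-inducing overnight starter 1:100 directly into a complete algal hydrolysate medium, such as Celtone complete, using 100 mL per 500 mL baffled flask. Grow at 37 °C without concentrating the cells, induce with 1 mM IPTG at an OD600 of 0.6 to 0.8, and stay at 37 °C. Use the unlabelled version first, sampling after several hours and overnight to choose the harvest time.

Plan to spend your isotope budget on that complete medium once the rehearsal gives roughly 80 to 90% phosphorylation. Confirm the labelled batch by mass before opening your partner stock, and allow for the unmodified fraction when you fit the affinity.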